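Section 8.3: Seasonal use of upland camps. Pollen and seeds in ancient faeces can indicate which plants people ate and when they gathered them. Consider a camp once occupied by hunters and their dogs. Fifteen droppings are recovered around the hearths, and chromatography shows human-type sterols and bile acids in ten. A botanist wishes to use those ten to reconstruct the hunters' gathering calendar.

Lipids alone cannot assign these meals to people, because droppings with human chemistry may have come from dogs. All ten therefore need shotgun sequencing of their interiors, even if none looks canine. The analyst authenticates host reads by their shortness and terminal damage, then calculates the dog proportion of combined dog and human reads. Evidence is too limited for a fixed cutoff, so blanks, soil and securely identified droppings provide the comparison. Only specimens with concordant human results enter the calendar. Dog-dominated specimens are reported as possibly canine, and those without usable DNA remain unconfirmed.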